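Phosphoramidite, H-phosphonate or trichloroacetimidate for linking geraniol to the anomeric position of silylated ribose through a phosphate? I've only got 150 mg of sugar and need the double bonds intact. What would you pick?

H-phosphonate is my pick. Phosphoramidites are less forgiving of moisture at this scale, and the imidate route exposes a labile allylic phosphate to acid.

Starting with 30 mg, phosphitylate the sugar with salicyl chlorophosphite (1.3 equivalents) in dioxane/triethylamine, hydrolyse and isolate the triethylammonium salt. Couple with geraniol (5 equivalents) and pivaloyl chloride (2.5 equivalents) in dry 2,6-lutidine for about a day, following by phosphorus NMR. The usual pyridine can displace anomeric phosphorus from reactive sugars, giving pyridinium salts. That isn't certain for your ribose, but hindered lutidine is a sensible precaution. Oxidise for an hour at 0 °C with iodine (1.5 equivalents) in 50:1 lutidine/water, then quench with thiosulfate. The alkenes should survive this cold, basic treatment, but budget for losing over half your material.

Keep 1% triethylamine in your eluents, desilylate with TBAF and store the salt frozen, since both ester linkages are acid sensitive. If coupling fails, use a phosphoramidite with cold tert-butyl hydroperoxide oxidation. Expect an anomeric mixture either way.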